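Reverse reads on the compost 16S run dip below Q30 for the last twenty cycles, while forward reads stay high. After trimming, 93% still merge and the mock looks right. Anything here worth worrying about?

No, this is normal. Illumina reverse reads usually fade towards the end, and 93% merging with a correct mock shows that your trimming is working. Keep those settings and carry on with chimera removal and taxonomy.

As you go, glance at the per-sample read counts to confirm that losses are reasonably even. For the next run, reuse the settings if the quality profiles look similar, keeping at least 20 bases of overlap for your longest expected amplicon, since compost can contain longer variants than the mock does.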